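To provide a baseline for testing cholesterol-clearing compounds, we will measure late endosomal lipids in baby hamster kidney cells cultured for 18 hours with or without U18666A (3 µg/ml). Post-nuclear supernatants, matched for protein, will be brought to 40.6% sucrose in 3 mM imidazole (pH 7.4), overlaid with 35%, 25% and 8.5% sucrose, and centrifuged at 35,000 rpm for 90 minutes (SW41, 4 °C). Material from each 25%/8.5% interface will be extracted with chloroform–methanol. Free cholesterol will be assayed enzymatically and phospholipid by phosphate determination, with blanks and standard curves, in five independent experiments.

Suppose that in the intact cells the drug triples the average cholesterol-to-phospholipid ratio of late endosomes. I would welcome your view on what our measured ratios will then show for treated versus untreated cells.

Let's draw the gradient and ask whether loaded endosomes still land where we collect. The 8.5% sucrose has a density of roughly 1.03 g/ml and the 25% roughly 1.10, so our interface catches anything between those values. Cholesterol in membranes has an effective density near the light end of that window. Adding it to protein-containing organelles should leave them similar or slightly lighter, without lifting them through the top layer. We would need a large density shift to lose them, and a step gradient tolerates small ones.

Could other membranes blur the comparison? Early endosomes mostly stop at the 35%/25% interface, and most heavier membranes stay below. Some contamination is inevitable, but as a rough illustration, if a fifth of our phospholipid came from unchanged membranes with the same starting ratio, we would still measure a 2.6-fold rise. Contaminants would have to dominate to hide the effect. Differences in total recovery cancel because we measure both lipids in the same material.

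We should therefore see a clearly higher free cholesterol-to-phospholipid ratio in treated cells, close to three times the control value or a little below, which gives us a suitable baseline for testing clearing compounds.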